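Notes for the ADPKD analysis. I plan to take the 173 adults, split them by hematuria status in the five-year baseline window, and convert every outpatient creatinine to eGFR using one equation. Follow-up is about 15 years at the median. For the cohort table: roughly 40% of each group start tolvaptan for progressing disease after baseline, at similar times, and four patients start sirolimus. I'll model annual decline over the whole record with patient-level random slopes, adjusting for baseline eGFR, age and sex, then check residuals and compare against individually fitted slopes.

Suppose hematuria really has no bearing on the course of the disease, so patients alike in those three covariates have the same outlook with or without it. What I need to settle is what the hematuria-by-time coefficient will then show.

The hematuria-by-time coefficient is the difference in annual eGFR slope between otherwise comparable patients, with baseline eGFR, age and sex entered as interactions with time as well as main effects. If hematuria has no bearing on the disease, their untreated slopes have the same expected value.

Tolvaptan does alter the trajectory, causing a small, reversible early drop in eGFR and then slowing the decline. To create a group difference, it would have to reach one group more often or earlier. Here about 40% of each group start it, at similar times and for the same reason, so it shifts both average slopes alike and cancels from the comparison. It may leave some curvature in the residuals, and the overall slope will describe a partly treated cohort. Four patients on sirolimus among 173 are too few to matter.

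The coefficient should therefore be close to 0 mL/min/1.73 m² per year, departing from it only by sampling error, with a 95% interval that will usually include zero. The individually fitted slopes should likewise show no difference.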